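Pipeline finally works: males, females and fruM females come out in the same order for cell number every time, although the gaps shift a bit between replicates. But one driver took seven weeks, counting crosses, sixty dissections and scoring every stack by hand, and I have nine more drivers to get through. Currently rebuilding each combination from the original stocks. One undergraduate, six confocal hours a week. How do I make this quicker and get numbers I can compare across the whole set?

Stop rebuilding. Make stable, balanced stocks carrying the reporter and shared alleles, so each driver needs only a final cross or two, and start two drivers every fortnight. Build the fru4-40 deficiency into the reporter stock and use fruM/fru4-40 females throughout, since fruM/+ can leave a cluster only partly masculinized.

Screen five brains per group, then take promising drivers to ten or twelve from independent crosses. Have the undergraduate handle crosses and dissections, and image only the cluster at 1 to 2 µm steps. At fifteen minutes each, that's 24 brains weekly. A nuclear reporter allows semi-automatic counting in Fiji or Cellpose, which you should validate against blind hand counts.

For comparability, fix age, temperature, staining and both fru alleles in each group, and run all three groups together, with a few males from your first driver as a reference. Analyze differences within batches, treating each brain as one observation. Small shifts in the gaps are normal.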